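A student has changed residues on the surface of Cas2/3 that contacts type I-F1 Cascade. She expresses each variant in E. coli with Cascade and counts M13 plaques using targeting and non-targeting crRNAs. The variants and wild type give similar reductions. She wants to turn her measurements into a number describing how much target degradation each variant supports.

Protection combines binding and degradation. When Cascade binding already suppresses M13 fully, degradation adds nothing visible, so equal plaque counts cannot establish activity.

She therefore needs a target that binding only partly stops, namely a multicopy plasmid carrying the protospacer and PAM. After transformation with induction and full selection, define I as non-target divided by target colonies per microgram. Binding contributes I(Cascade alone), so Cas2/3 contributes the fold excess, I(variant)/I(Cascade alone). A value near one means no detectable contribution, provided wild type clearly exceeds one across at least three independent experiments.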